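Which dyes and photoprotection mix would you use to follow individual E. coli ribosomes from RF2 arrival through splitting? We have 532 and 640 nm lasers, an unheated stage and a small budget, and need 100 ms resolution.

I'd put Cy3B on the 30S subunit, the quencher BHQ-2 on the 50S, and sulfo-Cy5 on a single-cysteine RF2. Label the subunits with oligos annealed to h44 and H101 extensions, tether through biotinylated mRNA, and run both lasers. Red reports RF2 binding, while green reports rotation and then brightens fully on splitting. Using a quencher avoids mistaking acceptor bleaching for 50S departure.

For photoprotection, use 2.5 mM protocatechuic acid, 50 nM protocatechuate dioxygenase and 2 mM Trolox at pH 7.5. Allow five to ten minutes for oxygen removal, and check the enzyme for RNase. If Cy5 blinks, add 1 mM each of cyclooctatetraene and nitrobenzyl alcohol. Glucose oxidase with catalase and glucose is cheaper, but acidifies the buffer, so it suits short, sealed runs.

Start with 5 to 20 nM RF2 and the lowest power that resolves rotation at 100 ms. Recycling is slower at room temperature, so try 10 µM RRF and 1 µM EF-G with 1 mM GTP, record for about six minutes, and aim for lifetimes near 300 s for both dyes. Cy5 needs to last because, near 20°C, freshly terminated ribosomes can hold RF2 for ten seconds or more before rotating, even with RF3. That figure is rough, so time the wait in a pilot run and log the stage temperature. A control without RRF gives you the bleaching and background splitting rates.

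If you can't get the extended ribosomes, use Cy3B on RF2 and Cy5 on the 50S, scoring splitting as red loss corrected for bleaching.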